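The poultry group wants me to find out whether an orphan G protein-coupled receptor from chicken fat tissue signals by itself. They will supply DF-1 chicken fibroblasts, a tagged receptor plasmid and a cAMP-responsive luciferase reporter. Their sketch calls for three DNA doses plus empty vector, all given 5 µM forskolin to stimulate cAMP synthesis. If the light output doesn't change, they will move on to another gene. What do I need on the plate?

I need to be able to tell silence from two signals pulling against each other. In HEK293T cells at 5 µM forskolin, the ADGRA3 C-terminal fragment barely shifts this kind of reporter because Gs stimulation offsets Gi/o inhibition. I can't assume that carries over to a chicken receptor in fibroblasts, but if it does, the group would abandon a working gene.

So I'll calibrate DF-1 itself, running the DNA doses at zero, submaximal and high forskolin, starting with 0, 5 and 50 µM for 5 hours. Each condition gets a twin expressing pertussis toxin S1, which disconnects Gi/o proteins other than Gz. The protocol and total DNA stay constant, and I'll divide each reading by identically treated vector. I also need surface staining and known Gs and Gi receptors.

If the effect flips with forskolin, or S1 brings out a rise, I'll treat a flat reading as masking. Confirmation means obtaining Gs knockout cells and comparing them with their parent line at 5 µM. I'll advise moving on only if everything stays flat with good expression and responsive controls.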